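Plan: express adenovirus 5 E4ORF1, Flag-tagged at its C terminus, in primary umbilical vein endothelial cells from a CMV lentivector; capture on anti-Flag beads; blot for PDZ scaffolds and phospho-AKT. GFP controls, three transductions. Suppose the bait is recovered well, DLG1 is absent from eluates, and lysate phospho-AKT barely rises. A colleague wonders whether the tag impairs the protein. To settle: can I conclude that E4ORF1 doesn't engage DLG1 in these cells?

Terminal tagging and anti-Flag capture work well for proteins whose ends are dispensable and whose binding surfaces lie elsewhere. E4ORF1 doesn't meet that condition. It binds DLG1 and other PDZ scaffolds through a motif formed by its last few residues. The PDZ pocket recognises both those side chains and the free terminal carboxylate. Adding Flag turns that carboxylate into a peptide bond and leaves the motif internal, so I would expect binding to be essentially lost. A linker would not fix this.

Your colleague's concern therefore fits all three observations. The bait is recovered well because Flag is accessible, which says nothing about function. DLG1 is absent because its docking site is blocked. Phospho-AKT barely rises because E4ORF1 relies on DLG1 to bring PI3K activation to the membrane. Three transductions would simply reproduce the same defect.

Could DLG1 instead have been lost during extraction or washing? That is possible for a membrane-associated scaffold, so check the input, but it wouldn't explain the weak AKT response in lysate. Growth factors in endothelial medium could mask that response, but you would need both problems together to mimic what the tag alone predicts.

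Moving the tag could also impair such a small protein, for example by affecting folding or assembly. However, a short N-terminal tag leaves the essential motif free and is much more likely to be tolerated. Comparison with untagged protein will check this.

So no, you can't conclude that E4ORF1 doesn't engage DLG1 in these cells. The likeliest reading is that your construct behaves as a PDZ-binding mutant. Repeat with N-terminal Flag and the native C terminus, alongside untagged E4ORF1, a motif mutant and GFP, measuring phospho-AKT after serum and growth factor withdrawal. I expect the N-terminally tagged protein to recover DLG1, and both versions with an intact C terminus to raise phospho-AKT.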